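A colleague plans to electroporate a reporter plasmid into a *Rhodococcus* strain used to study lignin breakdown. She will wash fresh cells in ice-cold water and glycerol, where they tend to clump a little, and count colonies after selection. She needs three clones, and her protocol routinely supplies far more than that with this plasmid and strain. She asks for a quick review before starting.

Cold washing deserves scrutiny when transformants are scarce. Fresh *Nocardia cholesterolicum* NRRL 5767, for example, yields very few after ice-cold preparation and many more after room-temperature washing, so another poorly transforming strain would merit a comparison of the two. Here, however, the existing protocol already supplies more clones than she needs. A little clumping does not count against it, because a preparation is judged by its transformants. Changing the temperature would solve no problem. She should keep the cold washes, include her no-DNA control and confirm three clones as usual.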